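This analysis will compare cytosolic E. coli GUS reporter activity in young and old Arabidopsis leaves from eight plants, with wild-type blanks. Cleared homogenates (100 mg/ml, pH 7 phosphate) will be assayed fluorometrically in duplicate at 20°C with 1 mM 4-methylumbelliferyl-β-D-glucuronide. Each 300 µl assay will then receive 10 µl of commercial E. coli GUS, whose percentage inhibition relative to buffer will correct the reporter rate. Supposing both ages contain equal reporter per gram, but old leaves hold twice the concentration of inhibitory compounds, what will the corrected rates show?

A reporter molecule in the intact leaf sits in the cytosol, largely separated from vacuolar compounds. Grinding exposes it to them, and it stays in their company through centrifugation and the wait before assay. Reversible inhibitors equilibrate quickly and readjust on dilution into substrate. The commercial enzyme then enters that same mixture and meets the same inhibitors, pH, temperature and substrate. Its 10 µl dilutes everything by only about 3%, too little to matter much.

One concern is that the plant might have modified the reporter so that it responds differently from the bacterial product. The well-known damaging modification of GUS is N-glycosylation, which requires entry into the endoplasmic reticulum. A cytosolic reporter never goes there. Both enzymes should therefore have essentially the same active site and lose the same fraction of their activity.

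The reporter does spend longer in the extract, so slow, irreversible damage by oxidized phenolics or proteases would escape the correction. However, GUS is a stable enzyme, and a substantial age-dependent loss is unlikely in Arabidopsis extracts kept cold and assayed promptly. It should reach the measurement intact, though reversibly inhibited.

As an illustration, let the true activity be 100 units at both ages. If young extract leaves 67% of activity, twice the inhibitor would leave about 50% under simple reversible inhibition. The raw rates would be 67 and 50. The added enzyme, measured as the increase in rate over the reporter alone, would likewise retain 67% and 50% of its activity in buffer, and dividing by those fractions returns 100 in each case.

The corrected, blank-subtracted rates should thus be approximately equal per gram in young and old leaves. Old leaves will show lower raw rates and greater percentage inhibition, and the correction will remove that apparent age difference.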